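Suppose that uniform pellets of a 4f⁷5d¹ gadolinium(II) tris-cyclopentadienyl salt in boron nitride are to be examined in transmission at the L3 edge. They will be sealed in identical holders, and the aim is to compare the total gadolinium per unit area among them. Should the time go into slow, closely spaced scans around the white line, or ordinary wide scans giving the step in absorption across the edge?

The wide scan yields one number from a sample that may hold two related forms, and forms that respond alike get counted together. This salt and its trivalent counterpart have practically equal edge steps, and even their white lines lie within about 1 eV. Oxidation could easily go unnoticed, which would undermine a claim that the pellets were divalent.

The quantity wanted, however, is total gadolinium. An oxidized atom stays in the pellet and contributes to the step just as before, so counting both forms together is correct.

Use the wide scans. Fit baselines before and well beyond the edge, extrapolate both to the edge energy, and compare the steps, which are proportional to gadolinium per unit area.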